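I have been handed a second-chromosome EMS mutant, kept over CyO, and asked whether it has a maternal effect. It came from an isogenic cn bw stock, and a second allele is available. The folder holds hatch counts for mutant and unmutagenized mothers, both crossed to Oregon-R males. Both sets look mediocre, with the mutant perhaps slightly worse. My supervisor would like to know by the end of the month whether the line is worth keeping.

An unhatched egg looks much the same whenever it died, so these similar counts could hide different failures. I cannot assume that cn bw is healthy, since an inbred parent can lose something like half its eggs.

I will rerun it beside two-allele mutants and their CyO sisters, all with Oregon-R fathers. The sisters alone could flatter my result by masking recessive background defects. If the controls disagree, I need stages.

That means at least 150 eggs per cross, fixed around 50 and 90 minutes after laying and stained with DAPI. Cycle is about 1 + log2(nuclei) through cycle 8, and peripheral nuclei guide me afterward. I will fit an ordinal logistic regression on genotype and time, with Holm correction for the three pairwise tests.

If parental embryos stall in cycle 1, I will remove that class from every genotype and refit, reporting both fits and the fractions lost. I must check that stage myself, as the precedent is thin. Agreeing controls with a mutant unlike either would persuade me. If both defects strike together, I need outcrossing or rescue.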